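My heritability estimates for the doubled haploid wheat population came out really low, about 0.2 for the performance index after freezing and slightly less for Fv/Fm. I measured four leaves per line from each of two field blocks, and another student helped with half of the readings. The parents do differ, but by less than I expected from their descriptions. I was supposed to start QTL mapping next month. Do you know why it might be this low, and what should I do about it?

My best bet is that the freeze isn't separating the lines well, because even the parents are closer than expected. Look at the Fv/Fm distribution. Values mostly near 0.75 to 0.8 mean the test was too mild, while values mostly near the floor mean it was too harsh. Sampling date matters too, as leaf fluorescence tracks survival poorly in freshly hardened wheat, possibly because chloroplast membranes need natural freezing first. If your winters are cold, take undamaged leaves in late winter, after weeks of frost and before spring growth, avoiding mild spells.

Next likeliest is noise from freezer runs and operators. Plot residuals by run, shelf position, time since thawing and person, then have both of you read the same 20 leaves. Consistent offsets can be corrected, provided they aren't completely confounded with lines. Patchy damage, with some leaves of a line dead and others untouched, suggests supercooling, which you can prevent by seeding with ice at about -2 °C.

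Check the calculation too, since 0.2 for single leaves could mean a usable value for line means. Fit line and plot as random effects, with block, run and operator fixed. Line-mean heritability is then Vg/(Vg + Vplot/2 + Vleaf/8). If plot variance dominates, you need more blocks or sampling dates and perhaps a spatial correction, as extra leaves will barely help.

From your existing traces, also try reaction center density, trapping and electron transport per leaf area (RC/CS, TRo/CS and ETo/CS), which tend to track survival better than Fv/Fm. As a rough screen, their line means should all correlate negatively with dissipation (DIo/CS) within each date. Positive or mixed signs suggest you sampled too early.

Do that reanalysis first, then test the parents and about ten lines at four temperatures, such as -8, -11, -14 and -18 °C. Cool at about 2 °C per hour, thaw slowly, and standardize recovery time, leaf position and 30 minutes of dark adaptation. Rerun the population at the most discriminating temperature in three independent rounds, with both parents in every load.

You can build the linkage map and run a preliminary scan on schedule, but a true line-mean heritability of 0.2 will probably reveal only large QTL, with inflated effects. I'd aim for 0.5 or better. If the parents stay close at every temperature even in late winter, their reputations may reflect crown survival more than leaf tolerance, and I'd switch to scoring regrowth after freezing.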